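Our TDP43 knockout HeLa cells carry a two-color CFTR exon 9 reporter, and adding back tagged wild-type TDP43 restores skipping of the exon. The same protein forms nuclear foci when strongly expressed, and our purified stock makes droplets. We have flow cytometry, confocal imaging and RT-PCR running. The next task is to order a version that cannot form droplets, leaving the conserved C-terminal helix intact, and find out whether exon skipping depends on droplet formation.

1. **Change only the phenylalanines in the C-terminal disordered segments, replacing all of them with serine.** Keep the tryptophans, tyrosine and helix. This blocks condensation and largely preserves splicing. Replacing every aromatic also removes the two tryptophans flanking the helix, which support skipping even though droplets form without them. Sparing the helix does not prevent that damage, and you would wrongly blame the lost droplets.

2. **Mutate those two tryptophans in a separate construct.** A protein that condenses but splices poorly reveals residues with another job. How these tryptophans help is unknown, and the tyrosine's individual role is untested.

3. **Compare foci at matched nuclear concentrations.** A scarce protein can lack foci simply because it is dilute. If foci are too small to score, screen with a fluorescent protein in place of the RNA-binding domains.

4. **Test purified full-length protein with and without RNA.** Go up to 8 micromolar, above the physiological level of roughly 5. Include low RNA concentrations, which can restore slight condensation.

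5. **Measure splicing at matched expression.** In each cell, divide the skipping-dependent signal by the constitutive signal, and plot the ratio against tagged TDP43 abundance. Run wild type, a disordered-domain deletion and an RNA-binding deletion alongside, so that partial defects have a scale.

6. **Check endogenous exons in stable lines near physiological expression.** The CFTR reporter can make a mutant look much worse than native targets do.

7. **Give most weight to any noncondensing mutant that works.** It argues against a requirement even if broader mutants fail, because failure can have several causes.

Limit the conclusion to exon skipping in these cells. The evidence for this design comes from one cultured line and leaves open submicroscopic assemblies, modest efficiency effects and neuronal functions.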